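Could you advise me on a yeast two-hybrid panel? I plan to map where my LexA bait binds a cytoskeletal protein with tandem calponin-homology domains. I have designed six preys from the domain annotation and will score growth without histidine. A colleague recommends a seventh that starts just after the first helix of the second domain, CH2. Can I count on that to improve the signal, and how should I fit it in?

You cannot count on it for an untested pair, but it is cheap and you should make it. Its benefit is established for mouse βII-spectrin with LexA–paralemmin-1. There, a prey with both CH domains is silent, removing CH1 gives a weak signal, and also removing the first CH2 helix gives a strong one. Cutting only between domains leaves that suppressing helix in place, so you could overlook a binding region.

Mark the helices on your protein. Give two preys the same C-terminal end, starting one before CH2 and the other just after its first helix. Test each with your bait and with empty bait vector, and blot for prey levels. Weak and strong signals can look alike without 3-aminotriazole, so spot on 0, 1, 2, 5, 10, 20, 50, 100 and 200 mM.

Discard the cut prey if it grows with empty vector. If the intact prey is scarce, fix its expression before claiming inhibition. If the two behave alike, keep the intact domain. If only the cut prey is strong at similar levels, map with it and seek confirmation with intact protein.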